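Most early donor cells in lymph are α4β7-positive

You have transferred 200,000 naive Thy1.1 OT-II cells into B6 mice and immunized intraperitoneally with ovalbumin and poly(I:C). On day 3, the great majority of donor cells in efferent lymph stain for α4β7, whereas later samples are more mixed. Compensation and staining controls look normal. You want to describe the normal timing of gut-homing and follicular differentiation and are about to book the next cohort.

The early peak is probably raised by the size of your transfer. It seems reasonable that abundant precursors would compete for dendritic cells and express less α4β7. However, 50,000–200,000 cells produce a higher positive fraction in mesenteric nodes on day 3 than 5,000 do. The doses converge by day 5. The fall in your lymph samples also includes changes over time, so it cannot tell you the size of the bias.

1. Set up groups receiving 5,000, 50,000 and 200,000 cells, and immunize them identically. Harvest on days 3 and 5, because checking only the later day hides the problem.
2. Use mesenteric nodes for the early comparison. At the lowest dose, expect only around a hundred donor cells per gram of blood on day 3, too few to phenotype.
3. For every marker and day, take the higher-dose percentage minus the 5,000-cell percentage. Look for a positive α4β7 gap that approaches zero, judging convergence by confidence intervals. Expect no detectable shift in CXCR5+ or CXCR5+α4β7+ frequency.
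4. Before blaming altered exit, weigh terminal blood. Wherever counts permit, calculate each subset's relative egress as donor cells per gram of blood divided by donor cells in the nodes. Ratios should be similar across doses, which argues against altered exit, although survival and tissue entry also influence them.
5. Adopt the lowest dose that supplies enough events. Going from 50,000 to 200,000 cells is unlikely to improve day 5 recovery. If early circulating cells demand a large transfer, keep a low-dose node control and label the early phenotype as dose-dependent.

Keep collecting lymph if you need circulating CXCR5+PD-1+ cells, which can be present there yet undetectable in blood.

This guidance rests on one receptor and one regimen, and the mechanism is unresolved. Stable CXCR5 frequency does not guarantee unchanged germinal centers later. Titrate afresh whenever you change the receptor, antigen dose, adjuvant or route.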